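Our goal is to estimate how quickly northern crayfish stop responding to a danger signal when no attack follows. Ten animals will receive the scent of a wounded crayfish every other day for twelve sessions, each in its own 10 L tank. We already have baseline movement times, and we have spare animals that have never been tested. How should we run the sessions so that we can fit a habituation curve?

The customary approach is to kill a new donor for every session, but then each point on your curve reflects a different donor. A weak one near the end could pass for habituation.

Make one batch from three donors of both sexes, a quarter as many animals. After ten minutes of chilling, split each along the midline. Section both claw palms and three abdominal joints, and wash all ten faces with 10 mL of water apiece. Combine, filter and freeze at once at −20°C in 22 mL aliquots. Dilute one tenfold per session and give 20 mL per tank within about 3.5 hours. The rinse works after roughly a month frozen, even at a hundredfold dilution.

Freezing has not succeeded in every laboratory, and fading cue would also mimic habituation. Test previously unexposed crayfish with cue or water early, midway and late. Score time moving as (after − before)/before, with food odor preceding both five-minute periods. Then fit score against session, allowing for repeated measurements. A rise toward control values supports habituation if newcomers still respond strongly.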